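An enzymologist would naturally assume that a domain which activates amino acids must register in the standard pyrophosphate exchange assay. I've been reading that a functional one may not. The label enters ATP only through the back reaction, which such a domain probably barely performs.

Something similar troubles people who test phosphate transporters in yeast. They score growth, and a modest transporter may produce none, probably because it cannot supply the cell single-handed. What I take from both is that a signal can carry an entry requirement that the activity itself doesn't have.

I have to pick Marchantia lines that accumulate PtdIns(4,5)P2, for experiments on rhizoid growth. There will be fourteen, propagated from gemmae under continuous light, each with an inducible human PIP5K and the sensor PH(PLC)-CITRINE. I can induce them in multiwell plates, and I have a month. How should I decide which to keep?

My activity is lipid synthesis. If I judge it from the sensor, the entry requirement is membrane binding, equivalent to the back reaction or the growing colony. Errors would run towards rejecting good plants. In Arabidopsis roots, this sensor can stay cytosolic even as the kinase massively increases PtdIns(4,5)P2. That is unexplained, so I can't tell whether a liverwort will do likewise.

I'll base the decision on extracted lipids. Every line and the parent will get three induced and three mock samples, labelled with ³²P and run on thin-layer plates. I'll keep those with normal mock levels whose PtdInsP2 and PtdInsP2/PtdInsP ratio rise beyond the parent's. A few sensor images alongside will test my suspicion. Later I'll add a PtdIns4P sensor, whose loss from the membrane would strengthen the case for kinase activity.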